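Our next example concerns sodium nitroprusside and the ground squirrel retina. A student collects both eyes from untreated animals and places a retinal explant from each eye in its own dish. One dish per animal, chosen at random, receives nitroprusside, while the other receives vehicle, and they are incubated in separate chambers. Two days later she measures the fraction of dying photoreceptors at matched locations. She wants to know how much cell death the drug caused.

These paired measurements arise from tissues that share a donor but meet their treatments separately. In a living squirrel, a damaging nitroprusside injection can also injure the opposite eye, so you would need baselines and vehicle-only animals. Here, both retinas were isolated before any exposure, leaving no route from one to the other. The vehicle explant is therefore a sound control. Go ahead and subtract its dying fraction from its treated partner's, average those differences, and report a paired confidence interval, counting each donor once.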